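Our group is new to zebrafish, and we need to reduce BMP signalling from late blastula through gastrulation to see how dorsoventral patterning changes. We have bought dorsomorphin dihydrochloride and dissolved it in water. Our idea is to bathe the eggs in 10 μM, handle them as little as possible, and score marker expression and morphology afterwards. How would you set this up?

The dorsalization you get from this treatment appears to depend heavily on whether the embryo is still in its chorion. It is moderate without the chorion and reportedly much weaker with it. Minimal handling could therefore give you a false negative, so dechorionate first.

Pour thin beds of 1% agarose in E3 ahead of time. When the clutch is about 3 hours old, swirl it gently in 0.5 mg/mL pronase just until chorions begin collapsing. Rinse three times with E3, then use a wide, smooth glass pipette and never expose the embryos to air.

At 4 to 4.3 hours, put roughly 30 in 5 mL of 10 μM drug, with equally handled siblings in E3 plus water. Keep them dark at 28°C until your chosen stage. Let a few develop for a day, when you should see tail defects.

This advice comes from one laboratory's experience with this salt, dose and stage, and the mechanism is untested. If you would prefer intact embryos, first compare dorsalization frequency and severity in one clutch, with chorions on or off and drug present or absent.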